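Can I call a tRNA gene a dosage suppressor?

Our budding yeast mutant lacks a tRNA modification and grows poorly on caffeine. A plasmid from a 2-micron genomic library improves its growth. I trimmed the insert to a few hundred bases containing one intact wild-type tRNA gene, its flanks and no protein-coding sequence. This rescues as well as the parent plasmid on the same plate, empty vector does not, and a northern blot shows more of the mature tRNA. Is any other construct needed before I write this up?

You can go ahead and call it a dosage suppressor.

Extra constructs become necessary when a hit might be making an altered protein. If a library insert stops partway through an open reading frame, the vector supplies a new C terminus. An epitope tag on the follow-up clone can mimic that change, so both plasmids rescue even though additional wild-type protein would not. People with such hits need to translate through the junction and test the complete gene without a tag.

Your minimal insert contains no protein-coding sequence. Its product is an RNA that is never translated, so there is no protein end for the vector to change. The usual reasoning applies: a wild-type gene is sufficient at high copy, the backbone alone is inactive, and the mature product is more abundant.

Show the parent plasmid, trimmed clone and empty vector together, with the northern blot and its loading control alongside. Give the fragment's coordinates and the caffeine concentration, and state that increased dosage of this tRNA suppresses the growth defect under those conditions.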